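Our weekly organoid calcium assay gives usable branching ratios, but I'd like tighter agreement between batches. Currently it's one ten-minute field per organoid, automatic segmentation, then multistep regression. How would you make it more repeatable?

I'd first replace the single field with three fields of ten minutes each, in at least five or six organoids per batch, since local variation is probably a large part of your scatter. Fit fields separately and average within each organoid.

Then standardise these:

- Match organoid age, imaging depth and indicator loading or expression. Record at a fixed interval after feeding, say 24 hours, in the same medium at 37 °C after 15 to 20 minutes of settling.
- Freeze the frame rate, software version, segmentation and deconvolution settings. The branching ratio depends on bin width, so also report the timescale, tau = -dt/ln(m).
- Use the same cell count per field, averaging over random draws. Even multistep regression can read low when a small, fixed set of cells is summed into slow frames, so varying yield can look like a batch effect. The number needed in organoids is uncertain, so plot m against subset size and choose a count where it levels off, provisionally 125 or more. Report sparser fields separately rather than cutting every field down to match them.
- Correct bleaching and fit an exponential plus offset over fixed lags spanning several timescales. Flag rhythmic bursting, which that model describes poorly.

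Before expanding the weekly routine, split your existing recordings in half. If the halves disagree as much as the batches do, or contain only a handful of bursts, spend the extra time on 20 to 30 minute recordings instead. If fields agree but organoids don't, add organoids. Differences that persist between whole batches probably come from the cultures, so include a reference line in each batch and compare treatments against it.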